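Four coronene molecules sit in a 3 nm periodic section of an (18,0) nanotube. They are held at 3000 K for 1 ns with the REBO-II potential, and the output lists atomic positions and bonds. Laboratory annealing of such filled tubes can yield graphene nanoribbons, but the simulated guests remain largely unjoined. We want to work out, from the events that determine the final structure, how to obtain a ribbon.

Joining two molecules requires vacant edge sites, so some hydrogen must leave. Bare edges, however, tend to satisfy their bonds by curling and closing, so some must stay. Coronene starts with 0.5 hydrogens per carbon and a ribbon here needs about 0.3. Over half should thus end up bound, which rules out wholesale removal.

Retention depends on bond energy relative to temperature. Since the wall limits us to 3000 K, we adjust the energy, which is the well depth of

V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr).

Raising the C–H β from 1.4344 to 1.54 Å⁻¹ shortens the attraction's reach and reduces that depth from 4.53 to about 3.8 eV. Bond breaking depends roughly exponentially on depth, so small changes matter. A cut of 1 eV is probably excessive.

The exact setting is empirical. Keeping all hydrogen available for reattachment, try β = 1.50–1.57 at 0.01 intervals with several packings. Because closed shells also have hexagons, require a high hexagon count together with the hydrogen ratio above and a mean distance from the best-fit plane near 0.7 Å. Having fitted the outcome, we cannot infer real kinetics from it.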